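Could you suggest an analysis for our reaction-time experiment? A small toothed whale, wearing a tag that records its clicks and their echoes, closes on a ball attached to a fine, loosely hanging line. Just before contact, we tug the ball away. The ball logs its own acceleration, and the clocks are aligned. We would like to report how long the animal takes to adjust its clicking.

Take time zero from the animal's echogram. Plot successive clicks' echo envelopes side by side, keep trials where the ball traces a sharp V, and time responses from the apex, where range starts rising.

Use the accelerometer for pull strength. It registers line tightening and ball rotation, which barely alter the echo, so its onset can be about 100 ms early and roughly double your latency. Measure that lead yourself and confirm that the echo holds steady during it. If turns are rounded or responses come by zero, also report latency from the first slope change.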